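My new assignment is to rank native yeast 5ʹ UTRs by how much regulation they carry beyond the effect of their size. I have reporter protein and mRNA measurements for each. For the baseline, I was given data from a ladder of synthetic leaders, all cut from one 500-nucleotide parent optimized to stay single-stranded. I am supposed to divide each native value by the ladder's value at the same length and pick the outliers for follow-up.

My ranking depends on whether that ladder measures length alone. Optimizing for single strands can favor short cytosine-rich repressive motifs, with more on every longer rung. The baseline would then sink too fast. Ordinary long UTRs would look activated, and I would miss repressed ones.

Before dividing, I'll count those motifs on each rung and compare cap ends. Steady base percentages won't reassure me, because expected copies equal roughly length times the product of the motif's base frequencies.

If copies accumulate or cap ends differ, I need a replacement ladder. It will have a shared opening of about 45 nucleotides, a shared start context, and variable middles, with repressive motifs and upstream start codons excluded everywhere. I'll verify low pairing in each full mRNA, watch for adenine-rich tracts that could lift the baseline, confirm transcript starts, and test an independent design at one length.

I anticipate something like a twofold decline from 50 to 500 nucleotides. Support for that figure is narrow, and it may not hold for structured natural leaders, so I'll test my top candidates with substitutions that preserve length.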